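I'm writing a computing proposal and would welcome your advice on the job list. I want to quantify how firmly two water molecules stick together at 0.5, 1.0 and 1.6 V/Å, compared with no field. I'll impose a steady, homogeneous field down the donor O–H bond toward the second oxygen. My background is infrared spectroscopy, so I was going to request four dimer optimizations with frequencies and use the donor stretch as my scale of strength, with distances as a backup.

Request four monomer optimizations as well, because your scale should be the binding energy against water molecules in the matching field.

Your two proposed measures would disagree. At 0.5 V/Å the stretch will have moved to lower frequency with hardly any extra binding. At the two higher fields the bond will be stronger, yet its length will be much as it was. Here is how I would organize the work.

First, run your four dimer optimizations and harmonic frequency jobs at CCSD/aug-cc-pVTZ. Try the 1.6 V/Å job early, since it lies where wavefunctions can begin to stop converging. If it fails, lower your top field for all species.

Second, run the same jobs for a single water molecule at each field, with its dipole aligned. These are the most valuable additions. Borrowing the field-free monomer energy would mix the field's attraction for each molecule into their attraction for each other.

Third, obtain CCSD(T) energies for all eight structures in their respective fields, extrapolated to the complete basis set limit. Since the free donor and acceptor are identical, the binding energy is D(F) = 2E_water(F) − E_dimer(F). Subtract D(0) to get the strengthening.

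Fourth, at zero and your top field, compute the donor and acceptor separately, each locked in its dimer geometry and orientation under that field. Their sum minus the dimer energy is the interaction energy. Unlike D, it excludes the price of reshaping and turning the molecules. Quote D alone if the two move together. Otherwise quote both, explaining that D measures the pair's overall stability and the interaction energy measures the contact.

Fifth, return to your spectra. The field acts directly on O–H bonds, so even isolated water red-shifts. Deduct that shift from the donor's, and see whether the excess follows the energies.

In the proposal, budget for all five stages, name D as the principal result, and offer the corrected shifts as support.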